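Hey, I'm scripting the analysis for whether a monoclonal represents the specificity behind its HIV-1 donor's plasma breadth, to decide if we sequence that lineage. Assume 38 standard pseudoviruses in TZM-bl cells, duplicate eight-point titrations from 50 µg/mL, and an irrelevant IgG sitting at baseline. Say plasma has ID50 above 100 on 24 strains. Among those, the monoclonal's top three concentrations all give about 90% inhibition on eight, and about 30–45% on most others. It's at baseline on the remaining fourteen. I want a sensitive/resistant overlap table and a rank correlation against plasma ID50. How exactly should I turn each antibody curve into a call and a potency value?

The usual script would fit each curve from 0 to 100% and call anything that misses 50% resistant. That gives you about eight of 24 and suggests a poor match. But similar inhibition across the top three concentrations means those 30 to 45% curves have levelled off, whereas a merely weak antibody should still be climbing. It may be potently neutralizing only part of each virus population, as can happen when Env glycosylation or conformation varies between virions.

Could those plateaus be artifacts? Noise would hardly persist across three doses in duplicate. The irrelevant IgG argues against a generic antibody effect, and toxicity from this preparation should also appear on the fourteen baseline strains. Inhibition instead tracks plasma sensitivity, so I think it is very likely real. A 40% ceiling cannot alone explain a plasma ID50, but relatives in the lineage could neutralize more completely.

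I would fit a logistic curve with the bottom fixed at zero, a positive slope and the top free up to 100%. Call a strain sensitive when both replicates, averaged over the top three doses, exceed the larger of 20% or the irrelevant IgG mean plus three standard deviations. That cutoff is a judgment, so fix it beforehand. Within the sensitive group, label plateaus below 50% as partial, and show that split in the overlap table.

For each sensitive curve, report the plateau and the concentration reaching half of it, recorded as a bound if it falls outside your dilutions. That midpoint ignores depth, so for the single potency value use trapezoidal area under the observed inhibition curve against log concentration, divided by the log range, with resistant strains tied at zero. Run Spearman on that against plasma ID50 across all 38, tying undetectable plasma titres.

I expect overlap on most of the 24, even if the correlation is modest, and on that pattern I would sequence the lineage.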